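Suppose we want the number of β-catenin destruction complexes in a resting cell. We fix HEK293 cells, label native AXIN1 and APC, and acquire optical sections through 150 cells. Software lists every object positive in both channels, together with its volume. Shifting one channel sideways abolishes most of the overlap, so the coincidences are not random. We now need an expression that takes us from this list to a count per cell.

Start with what produces overlap. Complexes do, but so does resident adenoviral E1B-55k, which packs endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate. Both pass the shift test, even without overexpression. Hence:

N(candidate complexes) = N(double-positive) − N(E1B-associated).

Position cannot identify the last term, and visibility varies between laboratories, so measure it. Co-stain E1B-55k, fill its 3D mask because it forms a shell, and tally overlapping objects separately. Subtraction cannot release trapped protein, so confirm the conclusion after knockdown and in cells without E1B-55k.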